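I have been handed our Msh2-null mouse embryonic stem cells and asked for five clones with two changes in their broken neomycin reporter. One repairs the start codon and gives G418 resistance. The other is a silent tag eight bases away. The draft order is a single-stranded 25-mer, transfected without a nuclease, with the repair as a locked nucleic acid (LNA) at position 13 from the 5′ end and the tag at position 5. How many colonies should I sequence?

Before counting colonies, I need to fix the order. Resistance only tells me that position 13 arrived. An endonuclease apparently removes the first six to eight nucleotides after annealing, so perhaps only one colony in ten would keep my tag.

Capping the 5′ end won't help, because the cut is internal. I need protection immediately 3′ of the tag. I'll leave the tag as ordinary DNA, keep the central LNA, and make linkages 5–6, 6–7 and 7–8 phosphorothioate, with phosphodiesters elsewhere. That could bring retention to roughly nine in ten. Sliding the block inward would leave cleavable bonds beside the tag and could halve retention.

The evidence covers one locus and one position, so I'll pilot both backbones, measure the fraction p with both changes, and compare p times resistant colonies per cell. I'll plate generously, since the extra mismatch lowers yield.

Then I'll choose n so that Binomial(n, p) reaches five with 95% probability. Ten colonies suffice if p is at least 0.7, and I'll keep spares.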